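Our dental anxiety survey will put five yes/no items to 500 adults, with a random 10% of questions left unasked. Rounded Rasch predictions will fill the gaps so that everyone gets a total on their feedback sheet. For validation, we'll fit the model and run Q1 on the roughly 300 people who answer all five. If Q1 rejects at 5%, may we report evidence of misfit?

Seeing rounded predictions near a fit test makes me check which data the test receives. Values dictated by the rest of a table are more regular than real responses. When they enter Q1, it can reject a true Rasch model far too often, even with random gaps and a refit. That is why fit is better judged from observed answers or from probability draws.

For that to happen, though, filled values have to reach the test, and none of yours will. Your validation uses people who supplied every answer themselves, and with randomly assigned gaps, their false rejection rate is about 5% or less. The feedback totals have no bearing on it. You may report a rejection as ordinary evidence of misfit and go on to examine which items contribute.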